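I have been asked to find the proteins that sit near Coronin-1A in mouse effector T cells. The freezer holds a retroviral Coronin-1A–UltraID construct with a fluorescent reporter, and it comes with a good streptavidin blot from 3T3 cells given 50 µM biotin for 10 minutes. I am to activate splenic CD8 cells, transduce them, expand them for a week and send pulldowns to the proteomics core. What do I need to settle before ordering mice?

The biotin step matters most. That fibroblast blot shows that the enzyme works, but the same pulse can leave expanded primary human T cells without detectable labeling. They can need tenfold more biotin and hours of exposure. The evidence is narrow and may not carry over to mice, so I will titrate.

My starting point is 500 µM for 16 hours at 37°C, from an aqueous stock. Around it I will test 50 and 500 µM at 2 and 16 hours. The cells stay in their ordinary medium, because withdrawing biotin may stress them.

I need sorted bait cells, a similarly sized inert UltraID fusion and untransduced cells, all equally activated, each with and without added biotin. I must wash well before lysis, or leftover biotin will occupy the beads.

I will take the mildest condition that clearly beats the unsupplemented lane and looks different from the control fusion, provided viability, CD69 and cytokines hold steady. If that means overnight, my list will represent neighbors accumulated over the whole night.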